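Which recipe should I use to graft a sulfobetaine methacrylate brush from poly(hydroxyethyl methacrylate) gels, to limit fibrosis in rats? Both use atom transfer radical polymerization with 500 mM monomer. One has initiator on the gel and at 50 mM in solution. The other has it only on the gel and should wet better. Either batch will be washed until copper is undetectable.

Best answer: Most people would worry about catalyst toxicity, but your washing criterion covers both batches.

I would look instead at how far each reaction goes. Useful output often peaks at moderate treatment, then falls as damage accumulates. Soil bacteria given heavy ultraviolet doses can show fewer induced mutants than lightly dosed ones, probably because too many die.

Your dose is chain length, which the second recipe leaves unrestricted, so it could sacrifice the tissue compatibility you want. On poly(vinyl alcohol), micrometre phosphorylcholine brushes wet perfectly yet provoke much more fibrosis than bare gel, probably through roughness. Brushes of about ten units stay smooth and can prevent encapsulation while scarcely altering wetting.

For your materials that is only a suspicion, but start with the first recipe, whose dissolved initiator holds chains near ten units. Confirm grafting by surface sulfur, require roughness no greater than the bare gel's, and compare capsules against uncoated implants.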